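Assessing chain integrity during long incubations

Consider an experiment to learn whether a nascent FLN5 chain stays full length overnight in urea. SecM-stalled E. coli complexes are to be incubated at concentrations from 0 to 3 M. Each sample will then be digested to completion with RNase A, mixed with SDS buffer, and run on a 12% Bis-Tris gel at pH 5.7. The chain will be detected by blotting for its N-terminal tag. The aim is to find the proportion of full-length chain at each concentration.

Before interpreting mobility, establish what species is being loaded. When these complexes are run with the tRNA attached, the peptidyl-tRNA migrates faster after intermediate urea, despite SDS. A low band in that setting does not by itself indicate protein cleavage, and it calls for paired digested and undigested lanes with individually placed boxes.

Here, every sample is completely digested before loading. The shift requires attached tRNA, so it cannot occur, and the conventional reading applies: full-length chains run level, and a band beneath them suggests a shorter polypeptide. Proceed as follows.

1. Set aside an aliquot of the starting complexes, digest it in the same way, and freeze it in sample buffer. This provides the reference for the full-length, unmodified free chain.
2. Incubate equal amounts of complex in each urea solution, holding time and temperature constant.
3. Carry out the RNase A digestion, add sample buffer, and load equal amounts beside the reference and a size marker.
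4. Transfer, probe for the tag, and record an exposure within the detector's linear range.
5. Draw one horizontal row of boxes at the height of the reference band. Measure any lower bands as well, and subtract local background throughout.
6. For each lane, divide the full-length signal by the sum of full-length and lower-band signals. Also compare the full-length signal with the reference, because very small fragments, or those lacking the tag, will escape detection.

A lower band already present in the reference points to truncation or proteolysis during preparation. One that strengthens during incubation points to proteolysis in the tube. Neither can be put down to a change in tRNA. If the marker and neighbouring bands all bend together, suspect gel distortion and repeat the run.

Report the full-length proportion from the level row of boxes. Where fragments accumulate, add protease inhibitors or shorten the incubation.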